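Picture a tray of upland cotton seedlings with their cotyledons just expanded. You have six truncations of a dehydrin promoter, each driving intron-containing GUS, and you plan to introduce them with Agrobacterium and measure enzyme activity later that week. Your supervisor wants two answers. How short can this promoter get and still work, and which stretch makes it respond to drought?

Those questions call for different strains. You may know GV3101 from tobacco, but here it can leave a working fragment buried in background. To find the shortest active piece, put everything in LBA4404. Think of it as roughly ten times GV3101 and four times EHA105. The evidence behind those numbers is slim, so try your full-length construct in each.

Now, why not use LBA4404 for drought too? It provokes more wound-responsive transcription, so your watered controls may already be stressed, and the drought response may seem to vanish. Silwet L-77 carries the same risk. For that question, put the whole series in EHA105 with 0.01% Tween 20, which helps expression without adding appreciably to the wound response.

Either way, choose your harvest day by piloting days three to five, use at least three seedlings per construct and treatment, and subtract a promoterless control in the same strain. Then measure the wound marker GhWRKY40 against GhUBQ7 in inoculated and untreated plants. That tells you how much stress you introduced yourself.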